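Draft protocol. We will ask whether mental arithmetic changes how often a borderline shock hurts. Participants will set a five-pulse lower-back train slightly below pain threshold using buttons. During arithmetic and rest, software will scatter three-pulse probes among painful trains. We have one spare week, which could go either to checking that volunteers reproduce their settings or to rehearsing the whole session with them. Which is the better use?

Comments. The intensity is chosen under one set of circumstances and experienced under another. When people decide what is coming, they probably feel it less than when it is sprung on them between painful events. A setting can therefore be highly reproducible and still be wrong for its purpose. Here the probes may hurt during both arithmetic and rest, hiding a modest benefit of distraction.

Rehearse the session. Button-set currents can make most probes painful despite the lower target and shorter train, and setting them repeatedly leaves that bias in place.

1. Use a scale from −50 to +50, with pain threshold at zero, and have volunteers set five pulses to −5 or lower.
2. Let the software deliver probes of at most three pulses unpredictably among seven-pulse trains.
3. Aim for about 50% of probes above zero, averaged over arithmetic and rest.
4. If there are too many, try two pulses or −10. Both are untested, so rehearse again and confirm that the long train hurts.
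5. Recalibrate between blocks, with both conditions sharing each current. If current and ratings climb together, suspect that recalibration is overcorrecting.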